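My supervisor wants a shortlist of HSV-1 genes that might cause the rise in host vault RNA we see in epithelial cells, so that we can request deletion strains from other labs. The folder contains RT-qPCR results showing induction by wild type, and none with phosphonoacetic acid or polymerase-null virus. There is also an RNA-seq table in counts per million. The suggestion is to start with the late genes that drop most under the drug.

Both conditions pointing to late genes work by stopping the polymerase. That leaves few templates and far less viral RNA overall, so vault RNA might just be following the amount of expression. I could request dozens of late-gene mutants for nothing. I need to settle this before making the shortlist.

1. I will rerun mock, wild type and both blocks with an ICP4 mutant, which cannot replicate but overproduces immediate-early RNA. This addition matters most. A strain lacking all immediate-early expression will test entry alone, and ICP0, ICP22 and ICP27 single mutants will test those regulators.

2. In each condition, I will measure genome amplification, viral gene classes and vault RNA.

3. I will replace the counts-per-million table, because differing host shutoff shifts its denominator. After confirming steady rRNA, I will spike equal amounts of total RNA, deplete ribosomal RNA and sequence, including the drug samples. Abundance equals viral reads divided by spike-in reads, multiplied by one million.

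4. I will tabulate what each infection completes. A single nonreplicating inducer, checked by genome qPCR and a vault RNA northern blot, would show that replication is not strictly required and undercut the case for starting with late genes. If none induces, dependence stays plausible, but is confounded unless some reach the viral RNA levels of inducing infections.

5. My shortlist will contain transcripts that are higher in every inducing infection than in the polymerase null. I will request existing deletions and test each against its parental strain. Nonsense mutants will not do, since they retain the RNA and overlapping noncoding transcripts.

If no candidate is needed and induction tracks total viral RNA, amount becomes my working hypothesis. That is only a correlation and sets no threshold, so I will see whether it holds in independent replicates. Redundant products or a route peculiar to one mutant would remain possible, and replication could still contribute in normal infection.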